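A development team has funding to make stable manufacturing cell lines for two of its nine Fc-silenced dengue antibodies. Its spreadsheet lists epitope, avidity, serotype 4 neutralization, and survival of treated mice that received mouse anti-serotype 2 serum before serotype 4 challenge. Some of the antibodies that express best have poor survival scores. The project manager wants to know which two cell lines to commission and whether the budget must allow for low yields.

**Question 1. Can the order be placed from this spreadsheet?**

It should wait, because the survival column describes performance against mouse antibodies. Therapy appears to require some outcompeting of the enhancer, and people produce a different repertoire. A high-yielding candidate marked as a failure could protect against human serum, making the expense of a poor producer unnecessary. The neutralization and avidity columns cannot settle this, since they follow protection only among antibodies of one epitope class.

**Question 2. What work should precede the order?**

First, source convalescent sera from at least two people with primary serotype 1, 2 or 3 infections. Titrate each separately on FcγRIIA-bearing K562 cells to locate maximal enhancement. Hold virus with that dilution for 30–45 minutes, then for a similar time with candidate, diluted twofold from 2,000 ng/mL. Add cells and perform flow cytometry 48 hours later. Divide the percentage infected with candidate present by the percentage with serum only. A quotient below about 0.5 at 1,000 ng/mL tentatively indicates protection.

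Next, pilot every serum in mice, since the required volumes can differ severalfold. Administer serum the day before sublethal challenge and treatment the day after. For each donor, test all nine candidates, a nonbinding Fc-silenced antibody and an established protective antibody. Include a group given nonimmune human serum. That group and the positive controls should live, while enhanced mice given the nonbinder should reach humane endpoints.

**Question 3. How should the results guide spending?**

Eliminate on human-serum survival, then weigh yield among the remaining antibodies, using the mouse-serum scores as a tougher secondary ranking. Compare culture quotients with survival for each donor and move the cutoff if necessary. It has too little support to exclude anything alone. The budget should also allow for later failure: human serum may merely set a lower bar, neither model is validated against patient outcomes, and passive transfer may not represent secondary infection.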